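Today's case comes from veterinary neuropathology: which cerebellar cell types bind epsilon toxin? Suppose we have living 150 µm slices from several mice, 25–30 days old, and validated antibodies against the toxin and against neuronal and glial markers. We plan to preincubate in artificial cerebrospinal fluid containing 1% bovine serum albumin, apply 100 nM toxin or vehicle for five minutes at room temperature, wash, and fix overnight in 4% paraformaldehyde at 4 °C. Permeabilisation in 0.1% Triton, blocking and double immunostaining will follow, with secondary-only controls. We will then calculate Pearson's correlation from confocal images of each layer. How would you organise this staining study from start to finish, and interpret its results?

Let's follow the toxin from the bath. It diffuses into the slice, binds membranes and may assemble into pores. Could it destroy its targets and leave us staining only survivors? At 100 nM it can injure cells, but to mislead us they would have to disappear or lose their markers during five minutes at room temperature and a wash. Some swelling is plausible, but wholesale loss is unlikely, and injured membranes still carry their toxin.

Washing removes free toxin, and paraformaldehyde crosslinks the bound fraction to neighbouring proteins, so mild Triton should leave most of it in place. Next we ask how deep it got. Five minutes may leave the centre underexposed, and antibodies also penetrate unevenly. That matters for a dark core, but much less if we image at matched depths just beneath the cut surface.

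Finally, our toxin becomes pixels. Pearson's coefficient measures how two intensities vary together, so a toxin-positive membrane around a marker-positive nucleus can score poorly, while tightly interwoven processes can overlap optically. We handle that by choosing membrane or process markers and reading the coefficient alongside morphology.

So we can run the study as planned. We pair toxin and vehicle slices from each mouse, keep them oxygenated, expose, wash and fix promptly, then permeabilise, block and double stain. Useful partners are GABA-A receptor α6 for granule cells, calbindin for Purkinje cells, GFAP for astroglia, and CNPase or myelin basic protein for oligodendrocytes and myelin. Vehicle and secondary-only slices set the background, and we acquire channels sequentially and summarise each layer by mouse. Toxin-dependent staining that outlines a marked cell type and correlates with it identifies binding. We would most expect it on myelin, oligodendrocytes and granule cells, with little on astroglia, although binding alone does not tell us which cells later die.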